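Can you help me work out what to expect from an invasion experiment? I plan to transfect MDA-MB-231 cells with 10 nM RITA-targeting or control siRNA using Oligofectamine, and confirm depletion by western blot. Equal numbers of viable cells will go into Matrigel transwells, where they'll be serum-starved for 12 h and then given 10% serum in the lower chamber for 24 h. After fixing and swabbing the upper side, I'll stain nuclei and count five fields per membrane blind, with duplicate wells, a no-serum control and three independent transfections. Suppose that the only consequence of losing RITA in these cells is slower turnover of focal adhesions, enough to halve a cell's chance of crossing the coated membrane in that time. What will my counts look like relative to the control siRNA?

A transfected cell loses RITA, is detached and counted, and then settles onto Matrigel. It spends 12 h without serum, which MDA-MB-231 cells generally tolerate well, before sensing serum from below. Over the next 24 h it must repeatedly grip, pull and release to cross the membrane, so slow adhesion turnover acts throughout the measured period.

That cell could also die or divide, making counts reflect cell number. Mimicking a halving would require about twofold fewer knockdown cells, despite equal viable inputs. Here RITA loss affects only adhesion turnover, so both groups survive and divide alike. Starvation limits division, and any growth after serum returns should multiply both counts similarly.

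The cell must also remain depleted during its 36 h in the insert. Silencing by siRNA usually lasts several days, and slower division reduces its dilution, so substantial recovery is unlikely with a normal transfection schedule.

The RITA siRNA membranes should therefore show about half as many nuclei per field as the control siRNA membranes, for example roughly 50 against 100, provided the blot shows thorough depletion. The no-serum wells should be much lower than the serum-stimulated controls. The reduction would reflect impaired invasion.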